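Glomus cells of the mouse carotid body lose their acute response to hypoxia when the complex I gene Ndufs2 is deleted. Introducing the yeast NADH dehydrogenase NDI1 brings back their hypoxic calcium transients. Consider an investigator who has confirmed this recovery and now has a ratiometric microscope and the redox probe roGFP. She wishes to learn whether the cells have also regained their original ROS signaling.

The customary approach is to record in the intermembrane space and assume that matrix ROS still falls. However, peroxide escaping from the matrix could imitate the native signal. A replacement enzyme should be assessed in the compartment it faces, which for NDI1 is the matrix.

She should therefore target roGFP there and calculate hypoxic minus baseline F400/F484 after background subtraction. Expect negative values without NDI1 and reversible positive values with it, even in cells retaining complex I. The response thus returns with a different ROS distribution. Because supporting evidence is sparse, she should check both backgrounds herself.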